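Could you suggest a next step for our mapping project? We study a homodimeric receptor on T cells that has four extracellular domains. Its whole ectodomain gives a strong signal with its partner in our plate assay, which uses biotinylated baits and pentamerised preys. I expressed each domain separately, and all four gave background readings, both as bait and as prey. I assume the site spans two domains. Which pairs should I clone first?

Hold off on cloning, and test all four domains by surface plasmon resonance (SPR). A domain cut from a homodimer can fail in both plate orientations yet retain nearly full affinity. Capture the biotinylated domains, intact ectodomain and a tag-only reference in equimolar amounts on streptavidin chips. Inject freshly gel-filtered monomeric partner at roughly 0.1 to 10 times the intact KD. Specific, saturable binding with near-intact affinity locates the main site. How often plates miss such domains is unknown. If SPR also finds nothing, check folding and oligomeric state, then try pairs and forced dimers.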